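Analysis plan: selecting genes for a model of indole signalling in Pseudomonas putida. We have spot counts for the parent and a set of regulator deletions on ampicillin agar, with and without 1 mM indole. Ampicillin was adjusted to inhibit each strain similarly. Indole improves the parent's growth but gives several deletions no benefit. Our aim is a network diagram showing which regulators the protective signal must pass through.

No regulator will be drawn as an obligatory step on these data alone. A deletion can move the protective indole concentration up or down, and matching ampicillin inhibition does not control for that.

We will cross each strain's ampicillin dose, and an antibiotic-free control, with 0, 0.1, 0.25, 0.5 and 1 mM indole. Each concentration will be enclosed separately, since the vapour protects, and counted at 24 hours. Protection will be log10 of the surviving fraction with indole minus log10 of that without, each fraction using its matching antibiotic-free count. Doses where indole alone impairs growth will be flagged. Strains still unprotected will receive 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses.

Reproducible protection anywhere will exclude a regulator as obligatory. Displaced peaks will be annotated as possible effects on effective dose, and lower peaks as possible contributions. Only flat curves restored by complementation will support obligatory steps, within the tested range. Evidence for shifts is qualitative and mainly from P. aeruginosa with ampicillin, so we will assume neither direction.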